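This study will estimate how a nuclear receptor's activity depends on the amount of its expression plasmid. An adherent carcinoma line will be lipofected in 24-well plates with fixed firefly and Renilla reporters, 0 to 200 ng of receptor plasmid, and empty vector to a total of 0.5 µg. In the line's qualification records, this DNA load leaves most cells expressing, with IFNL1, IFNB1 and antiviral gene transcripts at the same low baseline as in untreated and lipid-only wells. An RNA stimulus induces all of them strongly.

Total DNA load was reviewed before the analysis was fixed. In cells that respond to plasmid by inducing interferon, such as PC-3, customary loads can depress expression. Such cells warrant a steep downward titration at constant lipid, with empty vector omitted. This line shows no induction at the intended load, and its response to RNA shows that the assays can detect one. The standard design will therefore be retained, including empty vector to keep complex composition comparable across wells.

For each well, background will be subtracted from both luciferase signals, and firefly will be divided by Renilla. Technical triplicates will be averaged and expressed relative to the zero-receptor condition on the same plate. Independent transfections on separate days will be the units of replication.

Log fold activation will be modeled with receptor dose as a categorical factor and day as a block. Estimates will be reported with 95% confidence intervals. Raw Renilla values and viability will be inspected as routine quality checks, and the curve will be interpreted as the response to receptor plasmid dose.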